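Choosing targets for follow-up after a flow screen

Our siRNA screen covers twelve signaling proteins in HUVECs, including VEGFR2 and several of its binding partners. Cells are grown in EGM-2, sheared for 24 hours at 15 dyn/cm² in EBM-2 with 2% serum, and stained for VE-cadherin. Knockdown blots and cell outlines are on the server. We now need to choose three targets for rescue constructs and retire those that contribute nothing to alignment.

Retire nothing until it has also been tested in M199. HUVECs depleted of VEGFR2 align and elongate normally in EBM-2 with 2% serum, but do both poorly in M199, with or without growth supplements. The present ranking could therefore discard a real regulator.

1. Seed control and knockdown cells from the same donor on fibronectin at 100,000 cells/cm². Grow them for 48 hours in EGM-2, so that all groups start alike.
2. Four hours before flow, move half of each group's channels into M199 and half into EBM-2, both with 2% serum and antibiotics. This is the decisive step, and matching serum isolates the basal medium.
3. Include Tie-2 knockdown, which impairs both responses in either medium. It shows that the assay detects a defect, though it cannot show that your medium reveals VEGFR2 dependence. Watch for slight detachment in low-serum M199.
4. Apply 15 dyn/cm² for 24 hours throughout, because magnitude itself affects orientation. Add other magnitudes for targets that might shift shear sensitivity, since excessive signaling can also reduce parallel alignment.
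5. Fit ellipses to over 500 VE-cadherin outlines across at least five fields per channel. Summarize elongation (major axis divided by minor axis) and the parallel and perpendicular fractions per channel. Separate fractions distinguish reorientation from random orientation.
6. Test the interaction between medium and knockdown, which asks directly whether the effect differs between media. Use the pilot effect sizes to plan replication.
7. Choose targets with reproducible defects, and run each rescue in a medium where there is a defect to rescue. Do not rank by phosphorylation, because shear phosphorylates VEGFR2 even in EBM-2.

Evidence for this medium effect comes from one laboratory, and its mechanism is unknown. Your paired runs must establish whether it extends to the binding partners. Do not assume that adding VEGF to EBM-2 can replace them.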